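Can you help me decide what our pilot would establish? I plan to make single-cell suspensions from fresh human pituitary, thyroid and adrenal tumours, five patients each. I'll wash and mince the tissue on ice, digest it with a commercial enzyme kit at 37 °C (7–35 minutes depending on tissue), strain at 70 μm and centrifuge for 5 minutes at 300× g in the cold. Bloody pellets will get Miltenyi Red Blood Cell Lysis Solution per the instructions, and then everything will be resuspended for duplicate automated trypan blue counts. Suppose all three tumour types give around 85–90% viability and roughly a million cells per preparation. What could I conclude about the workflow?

Red cell lysis solutions of this kind rely on ammonium chloride. Erythrocytes rapidly accumulate the salt through their abundant anion exchanger and carbonic anhydrase, then swell and burst. Nucleated cells load much more slowly and regulate their volume, so they generally tolerate the brief recommended exposure. Trypan blue then marks cells whose membranes have become leaky.

Could the lysis be harming your tumour cells? Substantial injury would usually require overlong exposure, and you are following the instructions. You also count afterwards, so any membrane damage would push viability down, and 85–90% leaves little room for it. Removing erythrocytes also helps the counter, which could otherwise score them as live cells.

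You could conclude that the workflow, including lysis where needed, produces suspensions with good membrane integrity and useful yields from all three tumour types. Roughly a million cells at that viability comfortably meets the usual count and viability requirements for droplet single-cell sequencing, and is enough for a modest flow panel or small-scale culture. Five patients per type is reasonable evidence of feasibility, so report each preparation's yield, viability and digestion time, and go ahead.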